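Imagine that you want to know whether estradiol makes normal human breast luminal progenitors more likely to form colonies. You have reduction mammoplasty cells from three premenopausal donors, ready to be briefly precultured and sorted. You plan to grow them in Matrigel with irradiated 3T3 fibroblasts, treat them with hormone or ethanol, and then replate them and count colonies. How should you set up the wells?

Start by taking the fibroblasts out of those gels. In this system they nearly double colony-forming frequency on their own, and estradiol adds only a little on top. You would call the hormone marginal, although it roughly doubles the frequency in densely seeded progenitors growing alone.

So put 50,000 progenitors on 50 µL of growth factor-reduced Matrigel in each well of a 96-well plate, keeping everything free of phenol red. Give them a week in SF7 medium with 100 µg/mL bovine pituitary extract, then a week in SF7 with ethanol or 10 nM estradiol. Dissociate and count colonies per epithelial cell plated. Feeders are fine in that last assay.

Now, labs get different results here, and density may account for some of the gap. Split one sort at equal density, with and without 200,000 feeders per well, and look for a higher baseline and a smaller fold response with feeders. In spare gels, try PGR, GREB1, H19 and ESR1 together at 24 hours. If your only complaint is flat PGR and TFF1, keep the culture.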